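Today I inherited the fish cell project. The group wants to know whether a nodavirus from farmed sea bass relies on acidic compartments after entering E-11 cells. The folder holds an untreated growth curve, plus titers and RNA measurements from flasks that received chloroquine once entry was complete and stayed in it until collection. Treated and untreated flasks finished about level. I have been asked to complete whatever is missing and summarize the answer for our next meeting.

The routine move would be to repeat those flasks and declare no requirement, but that would reproduce any blind spot in the schedule. Cells that have sat in drug for hours may respond differently from cells meeting it while viral RNA is multiplying fastest. Output can be normal in the first case and collapse in the second. Support for that is slim and comes from outside fish virology, so I need to find out here.

My effort should go into start times. I'll confirm that the curve represents one synchronized cycle, then dose separate flasks straight after entry, ahead of the exponential phase, midway, at its close and after it levels off. Near that phase, I want gaps below a sixth of the cycle. Each flask needs a mock-dosed partner, a baseline sample at dosing and the same collection time. Then I'll compute log10(treated/control) for RNA and titer.

Chloroquine has other effects, so I also need bafilomycin and vesicle pH readings under both prolonged and fresh exposure. Until then, my summary will leave the requirement open.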